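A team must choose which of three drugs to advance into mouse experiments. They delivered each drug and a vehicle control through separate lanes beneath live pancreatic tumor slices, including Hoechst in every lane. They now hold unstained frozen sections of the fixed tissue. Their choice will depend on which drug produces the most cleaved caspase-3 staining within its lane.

**What must be collected first for a trustworthy ranking?**
They need Hoechst images of whole, dry sections, taken before any buffer or mountant is added.

**Why could imaging only after staining favor the wrong drug?**
Wetting can spread previously localized Hoechst to all nuclei, so responses may be assigned to the wrong lanes. The evidence is qualitative, and imaging a spare section dry, then wet, checks it.

**How should the candidates be scored?**
Align stained and dry images by tissue landmarks, transfer the lane centers, and compare stained area fractions against vehicle in equally sized strips.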